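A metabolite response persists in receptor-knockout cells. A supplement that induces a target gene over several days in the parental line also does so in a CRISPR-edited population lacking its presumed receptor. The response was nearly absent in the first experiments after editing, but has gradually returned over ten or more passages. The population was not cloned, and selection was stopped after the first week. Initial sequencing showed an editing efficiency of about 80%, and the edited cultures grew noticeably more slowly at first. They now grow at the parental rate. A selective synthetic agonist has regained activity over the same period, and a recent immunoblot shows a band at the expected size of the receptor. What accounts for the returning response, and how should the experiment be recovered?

The likeliest explanation is that cells with functional receptor have overgrown the knockouts. An editing efficiency of 80% leaves unedited alleles, and some edits are in frame and preserve function. Because the knockouts apparently grew more slowly, those cells could take over an uncloned pool within ten passages. The recovered growth rate, agonist activity and full-size band all fit. The early loss of response therefore supports receptor dependence, and its return is no evidence for a second pathway.

To confirm this, sequence the target site in parental cells, the earliest edited sample and the current culture, using amplicon sequencing or Sanger trace decomposition. Expect frameshifts to have given way to wild-type or in-frame alleles. If frameshifts still dominate, consider exon skipping or an alternative start site producing a nearly full-size protein, check the transcript by RT-PCR, and target a different essential exon. Restarting selection is unlikely to help, because resistance does not report knockout.

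Recover the experiment by single-cell cloning from the earliest frozen stock, or edit afresh with two independent guides against an essential domain. Keep the small, slow colonies, since picking the healthiest favours receptor-positive cells. Conditioned medium helps them survive. Take forward two or three clones with all alleles disrupted, no detectable protein and no response to the synthetic agonist, alongside control clones handled identically. Bank them immediately, use them within about five passages, and recheck periodically.

Then test vehicle, supplement and agonist together at matched cell density, because slower growth can itself alter a response that takes days. Loss of induction in the knockouts, restored by re-expressing a guide-resistant receptor, would establish dependence. Induction persisting in validated knockouts would point to another route.

If null clones will not grow, use freshly edited pools within the first couple of passages, or inducible CRISPR interference or a degron. In either case, save DNA and protein from every experiment so each result has its own knockout check.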